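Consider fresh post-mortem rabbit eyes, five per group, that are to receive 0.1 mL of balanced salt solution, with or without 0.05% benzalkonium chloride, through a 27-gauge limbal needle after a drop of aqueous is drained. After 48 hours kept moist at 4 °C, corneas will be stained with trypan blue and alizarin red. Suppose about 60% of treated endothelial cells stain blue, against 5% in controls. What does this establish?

Trypan blue enters cells whose membranes have failed, while alizarin red outlines cell borders and bare Descemet's membrane, so I am reading membrane damage. I first wonder whether the puncture, the injected fluid or two days of cold could cause it. They can, but the controls undergo all three and show only 5% staining. If benzalkonium chloride were harmless, I would expect about that in the treated eyes too. Handling would have to do roughly twelve times as much damage in one group alone, and needle injury tends to be local. Corneal swelling by itself would not turn intact cells blue.

Could the detergent distort the count? It could permeabilise cells directly, but that is the very injury I am measuring. It could also detach some, which would make the blue fraction an underestimate, and I would see those gaps with alizarin. The dose is plausible too: 0.1 mL mixing with roughly 0.2 to 0.3 mL of aqueous gives around 0.015%, ample for a cationic surfactant to disrupt membranes.

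I also consider that these eyes have no aqueous turnover or meaningful repair. Exposure is therefore prolonged, and cold may alter susceptibility, so I would not carry the exact percentage over to a living eye. That leaves the comparison between groups intact.

I take this as establishing that this intracameral dose of benzalkonium chloride causes substantial corneal endothelial membrane damage, consistent with cell death, in isolated rabbit eyes under these conditions, about 55 percentage points above injection and storage alone.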